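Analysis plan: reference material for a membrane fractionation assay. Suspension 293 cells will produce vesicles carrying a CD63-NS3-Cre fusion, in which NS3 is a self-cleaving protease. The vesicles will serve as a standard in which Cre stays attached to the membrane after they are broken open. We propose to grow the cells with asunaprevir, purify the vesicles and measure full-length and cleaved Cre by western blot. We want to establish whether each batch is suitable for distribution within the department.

Production will go ahead under asunaprevir as proposed. The drug is a problem when the aim is released Cre, because vesicles made with it hold almost entirely intact fusion and later warming frees no appreciable extra cargo. Our standard requires Cre to remain on the membrane, so that persistence is what we need. Omitting the drug would give an unwanted mixture of cleaved Cre and fusion.

1. Cells will be transfected in serum-free medium, and the production culture will receive 3 µM asunaprevir.

2. Two small cultures will run in parallel. One will express the fusion without drug, to show where cleaved Cre migrates. The other will express unanchored Cre, to check for cargo that reaches the preparation without an anchor.

3. Medium will be collected at 48 hours. Differential centrifugation, iodixanol flotation and a PBS wash will all be performed at 4°C.

4. Cell lysates and equal amounts of vesicles will be probed for Cre. The production batch should show fusion near 100 kDa and barely any signal near 38 kDa. The drug-free comparison should show both species.

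5. Unanchored Cre should be detectable in cells and absent from vesicles. Its presence in both will prompt a check for contamination or passive loading before any material is shared.

6. A portion of the batch will be exposed to proteinase K with and without detergent. Protection that disappears with detergent will show that the Cre is enclosed.

7. Because users will break the vesicles open, we will also blot a portion after their disruption procedure to confirm that the fusion survives that handling.

The reason cleavage stalls in isolated vesicles is unknown, but our choice does not depend on it. Batches made with asunaprevir that show predominantly full-length fusion and pass these controls will be accepted and supplied fresh or stored at −80°C.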